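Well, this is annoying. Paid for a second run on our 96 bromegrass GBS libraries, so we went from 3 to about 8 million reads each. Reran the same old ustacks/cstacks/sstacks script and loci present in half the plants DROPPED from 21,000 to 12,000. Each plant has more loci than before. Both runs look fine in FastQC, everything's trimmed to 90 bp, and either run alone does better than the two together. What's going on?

My best bet is the cstacks merge, which can silently lose shared loci at high depth, possibly because accumulated errors make them look repetitive.

The quickest test is to take a dozen plants, randomly downsample their merged files to 3 million reads, and compare that assembly with the same dozen from run one. If shared loci recover, it's one of the first two causes below. Otherwise, check the other two.

1. cstacks is losing deep loci. Merge with ustacks instead: pool every plant's consensus sequences, labelled by plant, into one FASTQ with dummy high qualities. Run with -M 2 -N 4 and -m 1, since each record is a whole locus. Keep tags found in half the plants. You want more tags, including nearly all those from cstacks.

2. Depth has outgrown the settings. With a low -m, recurring errors form their own stacks, so loci split or exceed the stack limit. Try -m at 5, 7 and 10, and raise --max_locus_stacks from 3 to about 6 for polyploids. Then try -M from 2 to 5, with cstacks -n equal to it. Keep the combination giving the most polymorphic loci in 80% of plants.

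3. Different plants were merged. A changed barcode sheet or file order would leave each run fine alone but mix genotypes together. Assemble the runs as separate samples in one catalog, check that each plant pairs with itself, and correct the merge list if it doesn't.

4. The reads start at different positions. Both can be 90 bp long while only one retains the cut site remnant, so they won't stack properly. Compare the first bases of one plant's reads from each run, and if they differ, reprocess both from raw with identical process_radtags settings.

Tune on your dozen, then rerun everything in an empty directory. If keeping cstacks, build the catalog from 30 to 40 representative, well covered plants, since every extra plant adds spurious loci too. The ustacks logs will show whether fewer loci are being blacklisted.

If the ustacks merge wins, compare its tags with blastn and keep one per group at 98% identity or above, since alleles left as separate references hide SNPs. Align with Bowtie 2 and call with GATK, tightening the clustering if excess heterozygosity suggests merged homoeologs.

If neither rescues it, use the consensus loci from your better single run, collapsed likewise, as a reference, align all the correctly labelled reads with BWA, and call genotypes from those alignments. You'll still benefit from the depth you paid for.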